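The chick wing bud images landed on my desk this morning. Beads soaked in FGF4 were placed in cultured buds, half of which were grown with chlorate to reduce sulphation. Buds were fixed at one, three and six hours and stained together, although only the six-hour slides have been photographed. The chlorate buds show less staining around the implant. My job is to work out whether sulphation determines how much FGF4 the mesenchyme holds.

Less staining could mean that the mesenchyme holds less, or that its supply has dwindled. A shared soak only makes beads equal on the way in. Altered tissue might then speed release or destabilise the protein. That concern comes from Fgf8 in mouse forebrain, so I have to test whether it applies to chick.

I'll photograph the earlier slides first, adding a uniform short exposure if any beads saturate. For each bud I want the intensity of a thin strip just within the bead's rim, minus the blank-bead value. Comparing those readings by treatment and time, with confidence intervals, tells me which slides can answer the question.

Next come background-subtracted profiles in 10 µm rings over roughly 200 µm, all scaled to the one-hour controls' mean innermost ring. Area will describe amount, and fitted slope will describe decay.

Should the chlorate beads fade, I'll report it and draw tissue conclusions from the times before they diverge. A tissue-to-bead ratio would ignore their earlier output. Should the rims match throughout, the six-hour comparison stands.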